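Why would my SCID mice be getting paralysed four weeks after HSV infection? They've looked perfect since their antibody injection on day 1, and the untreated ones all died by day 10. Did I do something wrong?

You probably did nothing wrong. The likeliest cause is HSV breaking through as the antibody wears off. SCID mice lack functional T and B cells, so antibody can hold the virus back, but they can't establish lasting control in the ganglia. After four weeks, much of a single dose has gone, and virus can spread into the spinal cord. Outliving the controls suggests your injection worked.

An antibody escape variant is the next possibility. Unrelated disease, such as injury or lymphoma, is unlikely if several mice are affected.

Call your vet today and euthanise paralysed mice according to your humane endpoints. Check the others twice daily for weakness, weight loss, skin lesions and a distended bladder, and handle them as infectious.

Collect serum, spinal cord, brainstem and the ganglia serving the inoculation site. Freeze some tissue for qPCR and plaque assay before fixing the rest. Infectious virus or viral antigen in the cord confirms active infection, whereas DNA in ganglia alone could be latent. Low serum antibody supports waning, while high levels make sequencing the target gene worthwhile. If HSV tests are negative, ask for full histopathology.

Next time, compare single and weekly dosing, and follow the mice for at least 60 days. Report this experiment as prolonged survival, which is still a useful result.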